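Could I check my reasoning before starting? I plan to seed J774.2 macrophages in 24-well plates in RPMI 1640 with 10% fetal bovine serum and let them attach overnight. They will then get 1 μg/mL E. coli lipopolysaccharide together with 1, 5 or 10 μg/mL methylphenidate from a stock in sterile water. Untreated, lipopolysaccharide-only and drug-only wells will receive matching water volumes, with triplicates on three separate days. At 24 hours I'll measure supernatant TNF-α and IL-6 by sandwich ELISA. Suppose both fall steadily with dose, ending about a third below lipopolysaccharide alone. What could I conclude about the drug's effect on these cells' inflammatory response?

Let's start with what the ELISA sees, which is cytokine accumulated per well. That could fall because each cell secretes less or because fewer cells survive, so we should ask whether methylphenidate could be killing them.

Our doses correspond to roughly 4 to 40 μM. To explain the result, we would need to lose about a third of the producing cells, and early, because much of the TNF-α is released in the first several hours. That is a lot to ask of this drug. It is a modestly lipophilic amine for which general toxicity would be expected at considerably higher concentrations, and its ester gradually hydrolyzes in warm medium to largely inactive ritalinic acid. The water vehicle adds no solvent stress. Killing is therefore an unlikely explanation. Drug-only cytokine readings won't test it, since they will be near baseline anyway, but a viability reading on the stimulated wells would document it cheaply.

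Next we should consider how far the result travels. Therapeutic plasma levels are roughly 10 to 40 ng/mL, so even our lowest dose is some 25 to 100 times higher. That limits extrapolation to patients without weakening the observation in culture.

So your reasoning holds. We could conclude that methylphenidate, given together with lipopolysaccharide, dose-dependently dampens TNF-α and IL-6 release from J774.2 cells, by about a third at 10 μg/mL over 24 hours. That is a modest anti-inflammatory effect on these two outputs, with the mechanism still open.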